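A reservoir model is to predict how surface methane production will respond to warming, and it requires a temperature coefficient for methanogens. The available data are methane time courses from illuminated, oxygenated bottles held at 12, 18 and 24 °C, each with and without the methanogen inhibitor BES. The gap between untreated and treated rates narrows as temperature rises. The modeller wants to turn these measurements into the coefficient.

Fitting the gaps would imply that warming slows methanogens, when it might instead strengthen a side effect of BES. The compound can stimulate methane production many-fold, even without detectable methanogen activity.

Consider what each bottle records. With methanogenesis M, other production P and oxidation O:

Rcontrol = M + P − O

BES removes a fraction e of M and adds net production S through other processes:

RBES = (1 − e)M + P − O + S

Subtraction gives D = eM − S, so M = (D + S)/e. Even when e = 1 and D = 0, M equals the unknown S. The gaps therefore determine neither M nor its temperature dependence.

Evidence about M must come from the organisms. At each temperature, assay mcrA and methanogen 16S rRNA genes and transcripts initially and finally, above all in controls. Sensitive negative results support a small M. Expression with positive D supports some methanogenesis but supplies no rate.

To estimate D, sacrifice triplicates repeatedly during day one, tracking oxygen. Test slopes two-sidedly, since D can be negative, and use piecewise regression for longer records.

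To probe S, cross BES with light and darkness, and test sterile filtrate with and without BES for abiotic production. Both are proposed checks. Add high light, about 500 µmol photons per square metre per second. A rise resembling that under BES suggests phototrophs, though light also lowers O. Compare recA-normalized transcripts of phnJ for methylphosphonate cleavage, pmoA for oxidation, and the pigment reductases DPOR and COR, whose induction flags effects beyond methanogens.

With negligible oxidation, balancing concentrations C and carbon isotope values δ gives:

δsource = (Cfinal × δfinal − Cinitial × δinitial) / (Cfinal − Cinitial)

Stimulated methane can overlap the methanogenic range, so a light signature cannot isolate M.

Give the model the temperature response of untreated net production, and report D only as the net BES effect. Repeat on other dates without assuming a constant S. Offsetting is an inference, the photosynthetic explanation rests on limited correlation, and anoxic sediments lie outside this argument.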